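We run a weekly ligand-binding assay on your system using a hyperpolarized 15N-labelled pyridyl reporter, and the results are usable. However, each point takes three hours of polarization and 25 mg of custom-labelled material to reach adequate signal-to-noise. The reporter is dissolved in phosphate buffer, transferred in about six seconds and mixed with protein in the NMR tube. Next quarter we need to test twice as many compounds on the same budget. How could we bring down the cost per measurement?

My best bet is to recover polarization lost in transfer. Pyridyl nitrogens can relax very quickly at low field near neutral pH, probably through proton exchange and trace metal binding, so even six seconds may be costly.

If the reporter tolerates base, dissolve it in NaOH in ordinary water at pH 12 to 13 with 0.1 mM EDTA, and neutralize it with pretitrated acid and buffer inside the magnet, just before it meets the protein. The lifetime can keep improving far above the pKa, but the gain varies between labs and compounds, and slow neutralization can erase it. Rehearse the final pH unpolarized, then compare runs at two or three pH values against your usual method. Doubling the signal would let you halve the material, though you should recheck a known binder if the reporter or salt concentration changes.

Next, get more from each dissolution. If hits are rare, test pools of four or five compounds and retest only the positive pools, which could meet your target by itself. If much of the dissolved reporter never reaches the tube, scale down the sample and solvent together. Save spent solutions too, since the reporter can often be recovered by ultrafiltration and HPLC.

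Check the build-up curve before shortening polarization. With a one-hour time constant, two hours gives about 90% of your present signal.

If that still falls short, screen with unlabelled reporter by proton CPMG or STD competition, and keep hyperpolarization for ranking hits.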